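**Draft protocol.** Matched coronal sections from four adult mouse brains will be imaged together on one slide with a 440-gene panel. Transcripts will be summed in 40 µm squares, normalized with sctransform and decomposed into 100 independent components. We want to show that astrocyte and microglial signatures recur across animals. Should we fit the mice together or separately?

**Comments.** Variation between runs is no concern, since all sections share a slide.

Replication does presuppose that each observation holds enough counts to reveal which variables move together. Without that, related variables can separate. Cell-sized brain bins yield single-gene components, probably through sparsity, and one abundant gene could recur in every mouse without representing a cell type.

Your squares, however, are 40 µm wide. In this tissue, with a panel of this size, that width recovers scattered glia as multigene signatures. Keep the grid, and fit separately so that each animal supplies independent evidence.

1. Run the drafted analysis on each mouse.
2. Annotate components from their contributing genes and maps, merging redundant ones.
3. Match components across mice by their gene loadings.
4. Report how many of the four animals show each signature.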